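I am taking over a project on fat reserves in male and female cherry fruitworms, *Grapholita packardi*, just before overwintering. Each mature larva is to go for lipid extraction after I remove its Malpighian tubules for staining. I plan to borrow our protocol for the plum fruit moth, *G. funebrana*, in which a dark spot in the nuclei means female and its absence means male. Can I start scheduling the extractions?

The borrowed protocol works because *G. funebrana* females still have one large W body when their nuclei become highly polyploid. That is not a property of the whole genus: in *G. molesta* the body is rather small by the fifth instar. *Lobesia botrana* goes further, from a distinct body in third instars to a speck, or nothing visible in some nuclei, in fifth instars. Transcription on the W may hold its copies apart.

I therefore can't tell from the plum fruit moth what a blank cherry fruitworm slide means. It could put a female's lipids into my male average.

Young larvae would be the place to get my eye in, but the question concerns mature ones. From those I need roughly 20 females and 20 males identified by ovaries and testes. A labmate can mask the identities while I score around 30 tubule nuclei from each. If the two sets fall clearly apart, the protocol stays. If they don't, my next move is to attempt gonad identification on every animal. I'm booking those forty dissections ahead of any extractions.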